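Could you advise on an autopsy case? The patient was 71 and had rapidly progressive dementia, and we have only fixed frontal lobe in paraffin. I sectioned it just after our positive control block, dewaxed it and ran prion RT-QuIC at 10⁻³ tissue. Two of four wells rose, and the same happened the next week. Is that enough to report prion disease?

Not yet. Random reactions may fade, but prions carried over from your control block can react repeatedly. Recut, defacing with one new blade and sampling with another, and do this for every block.

At 10⁻² to 10⁻³, dewaxed brain risks spurious signal more than inhibition, though laboratories vary. With carry-over excluded, make the call at the single dilution that best separates known positives from dozens of matched negatives, starting at 10⁻⁴ tissue (1:1,000 of a 10% homogenate). If the recut reacts only when more concentrated, seek confirmation by immunohistochemistry.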